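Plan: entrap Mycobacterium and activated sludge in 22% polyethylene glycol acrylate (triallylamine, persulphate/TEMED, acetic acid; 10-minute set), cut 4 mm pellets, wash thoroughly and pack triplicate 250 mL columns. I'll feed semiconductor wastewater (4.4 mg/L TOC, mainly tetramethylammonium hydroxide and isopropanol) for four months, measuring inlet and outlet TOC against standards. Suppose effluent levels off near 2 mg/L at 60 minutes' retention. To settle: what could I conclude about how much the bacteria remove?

If my removal figure proved wrong despite good standards and matching columns, what would I have missed? Inlet and outlet TOC give only a net difference, and every column contains the same carbon-rich gel.

Could I be crediting the bacteria with physical losses? At roughly 6 L a day, I would remove about 1.7 g of carbon per column over four months. Sorption onto a hydrophilic gel should saturate long before that. Tetramethylammonium is involatile, and isopropanol strips poorly from water, so volatilisation should be small without vigorous aeration.

Carbon coming out of the pellets worries me more. Assuming 150 mL of gel, each column holds roughly 18 g of polymer carbon. Releasing just 2% over the run would add about 0.5 mg/L, a quarter of my effluent reading. Washing should clear acetic acid and most small reagents, but loosely attached chains can escape slowly, and acrylate ester links can hydrolyse, especially if the feed is alkaline. Polyethylene glycol fragments need not be degraded within an hour. A steady release would look just like a treatment plateau. I can't predict its size, but at such low TOC it could plausibly matter.

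I could therefore report net removal of about 2.4 mg/L, or 55%, probably mostly biological. That is likely a lower bound on what the bacteria remove, and I couldn't call the remaining 2 mg/L undegraded wastewater carbon. To separate these, I would run cell-free pellets with sterile feed and with carbon-free water at matching pH, and measure tetramethylammonium and isopropanol directly at the inlet and outlet.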